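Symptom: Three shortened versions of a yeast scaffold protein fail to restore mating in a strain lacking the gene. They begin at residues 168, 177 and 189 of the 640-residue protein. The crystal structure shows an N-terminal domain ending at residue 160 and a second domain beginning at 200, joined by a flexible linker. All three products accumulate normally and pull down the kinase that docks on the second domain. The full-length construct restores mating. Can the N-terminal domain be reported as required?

Yes, for mating under these conditions.

Inactive truncations can mislead when the cuts fall inside a folded region. The leftover piece may misfold, send the protein to the wrong place or inhibit the rest, even though the blot looks normal. Every construct in a nested set can share that defect, and function may return once the entire region is gone.

Here the domain ends at residue 160, and all three constructs begin in the linker beyond it. None carries a piece of the domain, so the remainder has already been tested alone at several endpoints. Kinase binding adds evidence that it folds. Finish the analysis in the usual way.

1. Confirm each construct by sequencing, and check that its promoter and tag match those of the full-length control.
2. Measure mating efficiency in independent transformants, with full-length and empty-vector controls alongside. Plate enough cells to distinguish weak mating from none.
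3. Express each result as a percentage of wild type: 100 × (construct − empty vector) / (full length − empty vector).
4. Present those values with the immunoblot, the pull-down and a diagram showing the endpoints relative to the domain boundaries.
5. State that complete removal of the N-terminal domain abolishes detectable mating while preserving abundance and kinase binding, which supports a requirement for the domain in this assay.
6. To find which parts matter, make short alanine substitutions at conserved surface positions in the full-length protein, and repeat the mating assay and blot. These changes are less likely than deletions to disrupt the whole protein.

There is no need to extend the series in search of recovery. Substantially longer deletions would enter the second domain and answer a different question.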